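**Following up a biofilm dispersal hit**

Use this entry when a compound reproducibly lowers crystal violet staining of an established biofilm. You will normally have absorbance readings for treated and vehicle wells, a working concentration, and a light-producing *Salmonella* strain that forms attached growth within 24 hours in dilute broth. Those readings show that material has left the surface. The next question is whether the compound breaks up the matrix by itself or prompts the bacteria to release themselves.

Retest the compound while metabolism is reversibly suppressed with sodium azide. The dose matters most. Preservative levels of 0.02–0.2% can be at least 30-fold too low, leaving responsive cells that you would mistake for inactive ones.

1. **Dissolve azide in assay medium.** This keeps nutrients comparable. A 6% (w/v) solution is 0.60 g in a final 10 mL. Weigh this potentially lethal quantity in the hood.
2. **Titrate from 0.5% to 10% on established biofilms.** Include azide-free wells and record luminescence every 15 minutes, ideally overnight, because a single reading can miss a rebound.
3. **Select the mildest treatment that holds background throughout the assay.** This limits stress. Lacking pilot data, begin with 6% for 2 hours in 1:20 tryptic soy broth at 30°C. Support for that figure is narrow, so retitrate whenever species, age, surface or medium changes.
4. **Pretreat, then set up four groups.** Use compound and vehicle, each with full-strength azide and with none. Cells resume activity after removal, which makes the azide-free pair your key control.
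5. **Incubate for 2 and 4 hours.** Follow a duplicate plate to verify that azide wells stay dark with compound present.
6. **Wash, then stain with crystal violet.** Residual azide releases toxic hydrazoic acid in acidic solutions. Collect the washes as hazardous waste.
7. **Calculate percent remaining.** Use 100 × compound absorbance / matched vehicle absorbance, both blank-corrected. Check that azide alone preserves biomass, since the ratio could conceal a loss.
8. **Compare the pairs.** Dispersal only after azide removal supports a cellular response. Dispersal in dark wells suggests metabolism-independent action. No dispersal in either is inconclusive, so check viability and compound activity using unexposed biofilms.
9. **Add 5.4% sodium chloride controls and viable counts.** The salt matches 6% azide in molarity. Counts matter because light only approximates ATP and restored dispersal does not prove complete survival. Avoid equating this arrest with natural dormancy.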